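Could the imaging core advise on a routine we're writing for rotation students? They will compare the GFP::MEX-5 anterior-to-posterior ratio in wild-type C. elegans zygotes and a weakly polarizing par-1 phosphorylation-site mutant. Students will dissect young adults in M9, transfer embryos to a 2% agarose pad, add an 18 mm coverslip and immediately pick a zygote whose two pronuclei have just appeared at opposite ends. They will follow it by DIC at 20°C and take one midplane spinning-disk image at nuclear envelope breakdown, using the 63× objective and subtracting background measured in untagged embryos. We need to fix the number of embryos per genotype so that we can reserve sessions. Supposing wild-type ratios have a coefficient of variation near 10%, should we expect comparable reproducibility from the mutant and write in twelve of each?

The 10% describes wild type, so I'd ask whether anything in the routine could scatter the mutant more. Staging seems sound, since nuclear envelope breakdown is a sharp endpoint and temperature is fixed. M9 can stress very young embryos osmotically, but the permeability barrier is normally forming or complete by the time pronuclei appear. A single exposure makes bleaching negligible. Background subtraction shouldn't penalize the mutant either, because weaker polarization should leave its posterior brighter and the denominator better measured.

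That leaves the mount. The pad and coverslip hold the embryo still, but they also squeeze it, by an amount that varies with pad thickness, liquid volume and the student's hands. Your embryos are mounted just around the onset of polarization and stay compressed while the gradient forms. Compression can alter cell geometry and cortical flow. Wild type polarizes reliably on pads, but it has strong feedback to buffer such disturbances, so its tight spread says little about a mutant with weakened PAR-1 regulation. Mounting differences could become differences in the mutant's ratio. That is only a risk, and a mutant sitting consistently near a ratio of one could even be tighter.

It matters for booking, though. With equal standard deviations, twelve of each gives about 80% power at the usual 5% threshold for a difference of 12% of the wild-type mean. If the mutant's standard deviation were double, purely as an illustration, you'd need about thirty of each for that same difference.

I'm fairly confident that comparable reproducibility is unsafe to assume, so I wouldn't write in twelve yet. First image about ten mutant zygotes on independently made pads and ten with spacer beads large enough to avoid compression. Then fix the mount and the number from the mutant's observed mean and spread.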